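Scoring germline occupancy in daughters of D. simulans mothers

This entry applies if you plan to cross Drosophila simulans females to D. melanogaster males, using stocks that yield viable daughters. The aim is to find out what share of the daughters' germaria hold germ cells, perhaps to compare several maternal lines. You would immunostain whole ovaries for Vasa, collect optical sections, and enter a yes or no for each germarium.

Possible problem. An unstained germarium may still contain germ cells. The widely used DSHB rat monoclonal detects melanogaster Vasa but not the simulans protein. In the opposite cross, with melanogaster Hmr^2 mothers and simulans w.501 fathers, it misses germ cells from the germarium through stage 3, probably because the melanogaster allele turns on late. Older egg chambers still stain, so their brightness is no assurance. Whether this also happens with simulans mothers has not been established.

Preferred procedure. If you have an antibody that recognizes Vasa from both species, use it from the outset.

1. Fix ovaries from the hybrids and both parental species for 30 minutes in 3.7% formaldehyde.
2. Apply the antibody. For a cross-reactive rabbit polyclonal, 1:500 is a reasonable starting dilution.
3. Confirm that germaria of each parent stain.
4. Set imaging conditions on hybrid germaria, and score them through their full depth.

Procedure when only the monoclonal is available. Test it on germ cells that you can identify by other means.

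1. Prepare a few hybrid ovaries and a few pure melanogaster ovaries side by side, using the same solutions.
2. Stain with both the monoclonal and anti-alpha-spectrin. Add anti-Traffic jam if you need help recognizing somatic cells.
3. Find cells containing spectrosomes, which mark stem cells and cystoblasts, or branched fusomes, which mark dividing cysts. Germaria without these cells cannot tell you whether the antibody works.
4. Inspect the identified cells for Vasa in each sample.

Action. Any germarium with specific monoclonal staining counts as occupied. If the identified cells stain reliably in both samples, proceed with the monoclonal. If they stain in neither, correct the staining protocol and repeat the test. If they stain in melanogaster but lack signal in the hybrids, switch to an antibody validated against both parents and use it for every call of an empty germarium.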